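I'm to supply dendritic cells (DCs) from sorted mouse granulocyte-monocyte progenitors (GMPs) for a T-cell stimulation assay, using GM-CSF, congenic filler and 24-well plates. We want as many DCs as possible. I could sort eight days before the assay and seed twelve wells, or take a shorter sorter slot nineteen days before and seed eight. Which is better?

Eight days feels normal, but it's normal for a different starting cell. A borrowed schedule makes anything slower seem incompetent. Mice with deficient uterine glands and weak progesterone responses show this: an implantation signal fails on the standard day, yet works once the uterus catches up. My GMPs would be equally unready, leaving me short of DCs and blaming the sort.

DCs from monocyte-dendritic cell progenitors peak by about day 7, but GMP-derived ones peak after the second week, probably because of intermediate stages. I'll take the nineteen days, seed 1,000 GMPs with 50,000 filler cells per well, and change half the medium twice weekly. Then I'll sort donor CD11c+ MHC II-high cells, expecting most to carry CD32b.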